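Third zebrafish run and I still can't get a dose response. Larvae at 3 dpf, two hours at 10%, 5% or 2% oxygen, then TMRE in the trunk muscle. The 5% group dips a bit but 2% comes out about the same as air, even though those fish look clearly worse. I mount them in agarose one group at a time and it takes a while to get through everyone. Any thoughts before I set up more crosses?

My best bet is reoxygenation during mounting. Potential can recover within minutes, so the wait could erase your dose response, especially if 2% goes last. Plot your existing values against time out of hypoxia, or imaging order.

Next time, load TMRE beforehand, keep it in the medium, and stagger exposures so each small batch is imaged within five minutes. Better still, mount first and image under the gas, checking dissolved oxygen.

If timing explains nothing, the dye may be quenching, so that depolarization brightens it. FCCP should dim the signal, and an initial rise means you need less dye. Sick larvae may also take up more, which preloading and recording each fish's baseline helps reveal.

Try one clutch with air, 2% and FCCP before setting up the full series.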